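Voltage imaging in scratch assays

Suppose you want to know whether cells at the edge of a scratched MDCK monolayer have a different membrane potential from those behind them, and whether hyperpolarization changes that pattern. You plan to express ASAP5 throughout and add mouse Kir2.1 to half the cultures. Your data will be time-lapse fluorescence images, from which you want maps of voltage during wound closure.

1. Test the sensor with and without the channel before mapping. In HEK293T cells, overexpressed mouse Kir2.1 lowers the ASAP5 response by roughly 15–30% and moves its midpoint positive, making a control calibration misleading. In MDCK cells, treat this as a risk to check.
2. Prepare sparse cultures with sensor plus channel or sensor plus filler. Keep sensor DNA equal so that only the channel differs.
3. Image several isolated cells per group while clamping from −120 to +80 mV. This separates altered sensor behavior from real hyperpolarization.
4. Confirm channel current and include strong expressers, because losses are uneven between cells.
5. Compare response size, midpoint and scatter. If they differ, test nonconducting Kir2.1-V302M, since the known effect requires no current. Should the distortion vanish, inspect the clamp and mutant expression.
6. If distortion remains, change the sensor or channel and repeat. rEstus2s-A79W works with mouse Kir2.1 in HEK293T cells, but needs verifying here.
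7. When all three measures match, keep that pairing and begin the scratch assays.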